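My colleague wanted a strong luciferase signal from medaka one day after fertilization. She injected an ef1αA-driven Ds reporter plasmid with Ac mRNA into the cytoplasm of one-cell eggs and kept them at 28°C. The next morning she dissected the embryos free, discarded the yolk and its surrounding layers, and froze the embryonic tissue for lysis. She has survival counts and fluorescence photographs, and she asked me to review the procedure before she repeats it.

Her injection site is right for this sample. Cytoplasmic injection sacrifices yield when an ef1αA plasmid is used to make protein for a one-day lysate of whole eggs. Such a lysate includes protein made outside the embryo, and injecting the yolk gives roughly three and a half times the activity. She discards the yolk and its surrounding layers, however, so only expression within the embryo counts. Because material passes poorly from medaka yolk into the embryo, she should keep injecting the cytoplasm and repeat the procedure as planned.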